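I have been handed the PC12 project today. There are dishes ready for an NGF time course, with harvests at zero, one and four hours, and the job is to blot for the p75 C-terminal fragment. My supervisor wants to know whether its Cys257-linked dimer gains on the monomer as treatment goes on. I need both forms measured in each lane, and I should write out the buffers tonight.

These two bands arise when SDS frees the fragment from the membrane and the gel separates single chains, at 25–30 kDa, from covalent pairs, near 50 kDa. I can only count protein that reaches its band. Without reductant, p75-CTF can spread into a smear and leave little monomer, probably because it is caught in aggregates. My ratio could then be too high by an unknown amount.

So I will make the SDS sample buffer with 1% β-mercaptoethanol instead of our normal 5%. That should clear the smear while sparing the transmembrane disulfide. I will lyse on ice with protease inhibitors and 10 mM iodoacetamide, add sample buffer to all time points together, heat them identically and probe for the intracellular domain.

Since the recipe has no reported titration behind it, I will first run spare lysate at 0%, 1% and 5%, with gaps between lanes. A lost dimer means less reductant, and lingering smear means a little more. Full reduction and a C257A construct will check the dimer's identity. My ratios will compare time points without giving absolute cellular proportions.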